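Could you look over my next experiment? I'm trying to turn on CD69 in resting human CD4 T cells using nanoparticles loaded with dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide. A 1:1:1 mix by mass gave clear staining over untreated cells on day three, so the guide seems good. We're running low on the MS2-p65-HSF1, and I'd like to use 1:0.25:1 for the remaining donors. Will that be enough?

It is probably far too much. Surplus MS2-p65-HSF1 (MPH) can activate promoters without a targeting guide, so your staining doesn't yet validate yours. Start near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide). That ratio is little tested, so check it using separately packaged RNAs. Per 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng, and run MPH from 100 ng to 0.1 ng, plus zero. Pair every dose with a scrambled MS2-loop guide. Take the lowest dose giving nearly the largest targeting-minus-scrambled difference, with scrambled staining near untreated levels.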